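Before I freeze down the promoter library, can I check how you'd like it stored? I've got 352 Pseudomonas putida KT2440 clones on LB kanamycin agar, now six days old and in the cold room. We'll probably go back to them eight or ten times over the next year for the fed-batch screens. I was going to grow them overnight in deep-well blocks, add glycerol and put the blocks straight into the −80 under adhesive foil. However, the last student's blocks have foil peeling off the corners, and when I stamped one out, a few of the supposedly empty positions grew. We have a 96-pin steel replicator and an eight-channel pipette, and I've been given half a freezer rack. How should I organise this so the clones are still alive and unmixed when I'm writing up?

Freeze an untouched master and two working sets in shallow 96-well plates. Growth in those empty positions suggests carryover under loose foil or from the replicator.

1. Pick the colonies in the next day or two. Four plates hold 88 clones each plus eight blanks, patterned differently to identify each plate.
2. Grow overnight at 30 °C in deep-well blocks, with 500 µL LB and 50 µg/mL kanamycin under breathable seals.
3. Mix 100 µL culture with 50 µL sterile 60% glycerol in polypropylene plates, changing tips between columns.
4. Roll foil rated for −80 °C onto dry rims, add lids, label the sides and freeze level. Keep the master in another freezer if possible.
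5. For each screen, hold the working plate on dry ice and peel it while frozen. Stamp onto kanamycin agar, check that the blanks stay clear, and always reseal with fresh foil.
6. Between plates, clean the pins in bleach, water and ethanol, then flame and cool them.

Retire each working set after about five uses. If twelve plates won't fit, keep one working set and remake it when recovery weakens. With more space, single-use copies are safer still.

Test-stamp a frozen set before discarding the original agar plates. As hits emerge, streak them to single colonies, sequence the promoters and give them their own cryovials.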